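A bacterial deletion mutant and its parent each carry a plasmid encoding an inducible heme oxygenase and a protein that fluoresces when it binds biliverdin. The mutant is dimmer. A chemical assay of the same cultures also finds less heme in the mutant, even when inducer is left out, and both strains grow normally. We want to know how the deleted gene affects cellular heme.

Start with how the signal is made. The oxygenase destroys heme to produce biliverdin, so the sensor takes part in the metabolism it reports.

Let W and M be heme per unit biomass in sensor-free wild type and mutant. Carrying the sensor multiplies these by factors a and b, which may differ because the strains may respond differently to a heme drain. We want R₀ = M/W, but we observe

R(sensor) = bM/(aW) = R₀ × b/a.

If b/a is small enough, the observed ratio falls below one even though R₀ exceeds one. A surplus then appears as a deficit.

None of the existing checks removes b/a. Chemistry measures the same altered cells. Normal growth does not require normal heme. Omitting inducer need not bring a and b to one, because promoters leak. **An uninduced strain is not sensor-free.** Separating the two unknowns takes another measurement:

1. Grow both genotypes with induced sensor, uninduced sensor and empty vector, in biological replicates. Match medium, heme supply and harvest time.
2. Measure heme chemically and normalize to biomass.
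3. Calculate mutant/wild type for each condition. The empty-vector ratio estimates R₀.
4. Calculate log R(sensor) − log R₀ for each sensor condition. This equals log(b/a). A confidence interval from the replicates that clearly excludes zero shows that the effect depends on the construct.
5. Blot uninduced cells for tagged oxygenase. A band demonstrates leakage, though it does not prove that leakage caused the discrepancy.
6. Confirm R₀ by both pyridine hemochrome and porphyrin fluorescence assays. Subtract an unheated blank from the latter to remove existing protoporphyrin signal. Treat remaining disagreement as unresolved.

Evidence for reversal is narrow and supplies no general value of b/a, so measure it in your own strains. Until then, conclude only that heme is lower in the mutant when both strains carry the sensor.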